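When a response reaches its maximum on a fraction of the available machinery, much of that machinery can be lost without visible effect.

Immunologists meet this possibility with chloroquine, which can reduce the MHC-I molecules that dendritic cells use to show antigen to T cells. A control with ready-made peptide nevertheless looks normal, probably because so much peptide saturates the T cell response.

Geneticists meet it after deleting a receptor in selected mouse neurons. A region can stain almost normally for the RNA and support normal behaviour while many cells lack receptor currents. The expressing cells probably mask the others, and possibly carry the tasks alone.

**Worked case**

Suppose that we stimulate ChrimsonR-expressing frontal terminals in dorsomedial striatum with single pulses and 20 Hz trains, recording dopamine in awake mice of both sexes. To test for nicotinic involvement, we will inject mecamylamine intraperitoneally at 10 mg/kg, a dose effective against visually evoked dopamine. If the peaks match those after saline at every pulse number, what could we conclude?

The inference rests on a strongly driven output surviving a block of unknown completeness, and such outputs can understate loss. Synchronous terminal activation resembles the excess peptide, while unblocked receptors resemble the remaining MHC-I or the neurons that escaped deletion. The error would be to call nicotinic receptors dispensable.

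Whether saturation operates here is untested. Unlike peptide, which can sensibly be titrated, the light should not be relied on to expose the effect when turned down. What is known is that this systemic dose can spare optogenetic responses despite strongly reducing visual ones. Unchanged peaks would leave the question open.

To answer it, deliver the drug at the recording site through an optofluid cannula. After a baseline, infuse 2 µg/µL mecamylamine at 0.06 µL/min for about ten minutes and repeat the stimuli. Measure peaks within two seconds of stimulation, express them as percentages of baseline, and compare with saline within mice. Expect roughly 40% to remain at each pulse number.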